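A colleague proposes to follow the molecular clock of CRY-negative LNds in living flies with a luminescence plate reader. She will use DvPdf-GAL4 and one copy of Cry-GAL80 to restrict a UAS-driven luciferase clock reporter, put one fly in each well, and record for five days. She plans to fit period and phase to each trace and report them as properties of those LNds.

A well's luminescence sums all expressing cells, and here those should be assumed to include the PDF-positive s-LNvs. GFP imaging shows that they escape one Cry-GAL80 copy with this driver, although considered CRY-positive, while the fifth s-LNv and CRY-positive LNd are switched off. Her fitted rhythm could therefore mix cell types.

She should first try adding Pdf-GAL80, which is effective against this driver, then stain that exact genotype for the reporter and PDF beside a no-GAL80 control, imaging both identically. I would approve recording once the LNds show expression and the PDF cells show none.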